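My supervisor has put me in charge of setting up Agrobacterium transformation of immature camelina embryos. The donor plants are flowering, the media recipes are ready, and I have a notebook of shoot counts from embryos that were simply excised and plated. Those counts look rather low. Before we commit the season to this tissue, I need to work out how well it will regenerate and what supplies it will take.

Shoot counts from these embryos can depend on wounding and inoculation acting together. Inoculation alone may leave them unchanged, while inoculation after pricking can more than double what pricking gives. The notebook's untreated counts could thus be around fivefold too low, and discounting them for infection would worsen the error.

So the group I cannot skip is the one that is both pricked and inoculated. Around it I will arrange untreated, pricked-only, inoculated-only, and pricked, mock-inoculated groups, each with at least three dishes of 20 embryos.

I will collect at 12–14 days after pollination, keep mid-walking-stick embryos of 1.2–1.6 mm, and give them three days of pre-culture. Just before inoculating, I will prick the appropriate hypocotyls three to five times with a 0.3 mm needle. My suspension needs an OD600 of 0.3–0.6 and 150 µM acetosyringone, and the mock gets the same liquid without cells. The immersed embryos get three minutes of vacuum at 450 mbar, a slow release, a twelve-minute rest, and blotting. Co-cultivation takes 48 hours in the dark at 21°C.

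My calendar then shows four weeks for initiation, two for elongation, and four for rooting. Every group gets 150 mg/L Timentin. I will leave out hygromycin, which would hide regeneration capacity by killing untransformed shoots.

For each dish I will divide adventitious shoots by starting embryos, then ask whether the gain from inoculation is larger in pricked embryos. Supplies follow from planned embryos times the combined group's yield. For now I will assume three shoots each and recount at elongation before pouring rooting medium.

I should stay cautious, because the effect is only tentatively supported and my line could even lose shoots. If the mock matches real inoculation, media or handling is the likelier cause. Transgenic yield under selection needs its own estimate, with PCR on every plant.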